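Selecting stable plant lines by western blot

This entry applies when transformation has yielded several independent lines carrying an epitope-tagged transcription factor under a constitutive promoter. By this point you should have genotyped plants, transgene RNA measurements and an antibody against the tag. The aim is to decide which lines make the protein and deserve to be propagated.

1. **Find where and when the native gene is most active.** Consult expression data or run qPCR on wild-type organs. This choice matters most, because the protein may accumulate there while being undetectable in transcript-rich leaves, apparently owing to proteasomal degradation.

2. **Raise extra transgene-positive siblings.** Dissected shoots will not give seed.

3. **Harvest the chosen tissue.** For wheat PLATZ1, strip off the leaves at roughly the four-leaf stage (Waddington 3) and take the apex plus the unelongated nodes below. Stems with their nodes at the onset of elongation are an alternative.

4. **Run a pilot against leaves.** Include the same tissues from nontransgenic plants to expose background bands, and transiently transfected protoplasts to confirm detection. PLATZ1-HA should run at 32 kDa. A strong protoplast signal does not justify sampling leaves, since it probably reflects high plasmid dose.

5. **Investigate RNA without protein in living cells.** Make leaf protoplasts from the stable line, add 50 µM MG132 to one portion and DMSO alone to another, and extract at zero, two and four hours. A band confined to the MG132 samples suggests proteasomal turnover. No extraction additive can bring back protein degraded in the plant.

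6. **Screen all lines in the successful tissue at one stage.** Otherwise, sampling differences can pass for line differences. Never reject a line solely for an empty leaf lane.

7. **Test function separately.** Complement a mutant or compare with an untagged construct, because tags can weaken a protein. A C-terminal triple HA tag appears to do so to PLATZ1.

This tissue guidance rests on sparse, qualitative evidence for one protein. It does not tell you degradation rates, whether very young leaves would serve, or whether stronger bands mean stronger phenotypes. Let your pilot decide, and use leaves if they prove reliable.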